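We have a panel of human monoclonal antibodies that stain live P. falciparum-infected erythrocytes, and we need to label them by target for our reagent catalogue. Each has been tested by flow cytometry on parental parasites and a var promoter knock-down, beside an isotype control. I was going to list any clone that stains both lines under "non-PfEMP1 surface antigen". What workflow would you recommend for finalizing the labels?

Staining the knock-down does not rule out PfEMP1. Some of that protein probably still reaches the surface, so a good anti-PfEMP1 clone could stain both lines and be mislabelled.

Retest those clones on a matched SBP1 knockout if you can obtain one. Failing that, expose intact trophozoite-infected cells of both lines to 10 µg/mL TPCK-treated trypsin, or PBS alone, at 37 °C for 15 minutes. Stop with inhibitor, wash and stain. Resist using more enzyme to be thorough: RIFINs reportedly survive mild digestion but are cut at 1 mg/mL, which would erase the distinction you need.

Correct for uninfected cells and the isotype control, then compare preparations. A clone whose knock-down staining disappears after digestion is a PfEMP1 candidate. A clone whose staining persists probably recognizes another antigen, though you cannot tell which.

Keep the labels provisional, because the approach rests on limited work with sera. Some PfEMP1 variants resist trypsin, and some other antigens may be sensitive. Blot for RIFIN and STEVOR, including a high-dose cleavage control and an intracellular protein to check cell integrity.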